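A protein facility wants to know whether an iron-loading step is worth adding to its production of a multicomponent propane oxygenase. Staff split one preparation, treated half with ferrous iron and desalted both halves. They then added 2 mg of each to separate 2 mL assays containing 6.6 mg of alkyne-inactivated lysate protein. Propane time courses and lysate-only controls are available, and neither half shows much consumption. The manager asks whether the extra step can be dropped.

The oxygenase amounts to about 30% of the lysate protein mass, enough to risk suppressing both assays and concealing any benefit from iron.

Write the observed rate as v = b + a × m × f. Here b is background, m is oxygenase mass, a is its low-dose activity per milligram, and f is the fraction of that activity which the available partners sustain. Surplus oxygenase probably sequesters partners, and f can shrink faster than m grows. Thus (v − b)/m equals a × f, and estimates a only where net rate increases in proportion to m.

Find that range for both halves in one lysate. Start at m = 0.1 × 6.6 = 0.66 mg, and include one quarter, one half and double that amount. The ratio is borrowed from a related enzyme, so go lower if necessary. Include a buffer blank, and test whether 1.32 mg slows mock-treated lysate.

If neither responds, supply their purified coupling protein, and ferredoxin if the system uses one, equimolar with oxygenase. Then verify iron and subunit content. Keep the step if it reproducibly raises a enough to justify the work.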